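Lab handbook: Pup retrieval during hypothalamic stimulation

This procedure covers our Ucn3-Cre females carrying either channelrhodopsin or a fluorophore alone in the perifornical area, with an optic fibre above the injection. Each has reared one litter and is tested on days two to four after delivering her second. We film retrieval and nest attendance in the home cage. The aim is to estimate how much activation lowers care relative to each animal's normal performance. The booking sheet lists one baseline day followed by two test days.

Every pup test also gives the animal experience of pups, and how much that matters depends on what she already knows. In a pup-naive virgin, one unstimulated encounter can establish parenting that activating these neurons no longer overrides. Such animals are therefore tested ON, OFF, ON, with no preceding baseline. Our females have already reared a litter and are nursing another. A few more minutes with pups add little, so record the baseline first, as booked.

1. Habituate each mother to the room and tether, so that handling does not disrupt her care during testing.
2. Record the baseline with the tether attached and the laser off. This gives her own reference and confirms that she retrieves after surgery.
3. Run one ON and one OFF session on the next two days, counterbalancing the order. Care changes as pups grow, and this keeps postpartum day from being confused with stimulation.
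4. Give fluorophore controls the same schedules and light, because light and heat can alter behaviour by themselves.
5. Standardise each test. Move the litter briefly to a warm container, place two pups opposite the nest and film five minutes from first snout contact. Stop immediately if a pup is bitten, and return the litter promptly afterwards.
6. Record pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Treat failures as censored latencies, since discarding them would remove the strongest deficits.
7. Test the group-by-laser interaction, accounting for repeated measurements and test day. The effect is the ON minus OFF change in opsin mothers beyond that in controls.
8. Check locomotion, expression and fibre placement, and see whether OFF sessions following stimulation fall below those of controls. Lingering suppression would reduce the contrast.

Report the result as applying to experienced mothers. A small effect here does not predict how virgins would respond.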